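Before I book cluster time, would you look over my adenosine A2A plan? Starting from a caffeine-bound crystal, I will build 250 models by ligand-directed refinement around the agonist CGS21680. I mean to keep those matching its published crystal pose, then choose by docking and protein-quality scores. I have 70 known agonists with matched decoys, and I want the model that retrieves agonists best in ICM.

Pose matching could cost you that model. Some refined A2A matches screen worse in ICM than the starting crystal, while some mismatches screen better, most clearly against an easy baseline like your antagonist-bound crystal.

Shortlist 25 by both scores, normalized and equally weighted. Cluster their residue contacts at about 0.6, with distance 1 − (common contacts / all distinct contacts). Screen each cluster's top scorer and the crystal.

Using half your agonists and decoys, select finalists from a few matches and equally many mismatching representatives. Judge them on the withheld half. Use the crystal if it leads. Otherwise, retain pose matching unless a mismatch wins beyond bootstrap noise, in which case work from the representatives.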